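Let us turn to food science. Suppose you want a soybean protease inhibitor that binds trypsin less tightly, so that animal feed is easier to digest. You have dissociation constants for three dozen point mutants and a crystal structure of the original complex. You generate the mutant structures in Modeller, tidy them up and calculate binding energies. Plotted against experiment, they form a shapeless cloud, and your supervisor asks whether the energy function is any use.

Try a second structure builder before you discard that function. Make about twenty models per mutant in both Rosetta and Modeller, with identical template and minimization. Average each mutant's scores, correlate with RT ln Kd, and check the better combination on mutants you kept aside. Why bother? Your plot examined two programs at once, and either could be responsible. If a builder keeps making the same mistake, tidying and averaging can leave it there, hiding perhaps half the attainable correlation. The evidence is slim and comes from antibodies, so test it on your inhibitor.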